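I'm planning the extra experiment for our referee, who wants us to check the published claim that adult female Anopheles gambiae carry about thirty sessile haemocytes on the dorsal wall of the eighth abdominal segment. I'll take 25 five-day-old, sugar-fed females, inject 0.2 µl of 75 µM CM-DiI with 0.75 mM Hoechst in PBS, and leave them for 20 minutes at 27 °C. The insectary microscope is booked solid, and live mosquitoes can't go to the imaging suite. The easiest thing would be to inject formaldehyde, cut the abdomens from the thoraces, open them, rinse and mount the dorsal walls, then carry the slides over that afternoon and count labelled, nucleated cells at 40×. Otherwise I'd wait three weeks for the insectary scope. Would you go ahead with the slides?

What you'll count is a DiI-positive object with a nucleus that stays on the wall after rinsing, so I'm asking whether making slides changes which cells fit that description. Losing the label would lower the count, but CM-DiI is designed to survive aldehyde fixation, and you do the labelling in the living animal. Your procedure has no detergent or solvent extraction, and a few hours before imaging should cost little signal.

Could other things pass for haemocytes? Dye aggregates and autofluorescent cuticle lack nuclei. Injected CM-DiI preferentially labels haemocytes, and fat body and pericardial cells are much larger and recognisable at 40×. Hoechst also helps you separate neighbours in a cluster. Any remaining ambiguity would be there on the insectary microscope too.

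Circulating cells are the more serious candidate, because a fixed cell can't show you whether it was moving. But opening and rinsing the abdomen removes free haemolymph, and remaining attached through a rinse is a reasonable working definition of sessile. Fixative might trap an occasional passing cell, though nothing here suggests enough to distort a count of about thirty. In the other direction, dissection could dislodge attached cells, but you fix them in place first, and the cut at the thorax is far from the eighth segment. The injection might prompt some redistribution during those twenty minutes, but live imaging would need the same injection.

So waiting would mainly buy you the ability to watch cells move, which the referee's question doesn't require, and twenty-five females should show well enough whether the typical count is near thirty. Yes, I'd go ahead with the slides as you've planned them. I'm confident that they are a fair test of the claim, whichever way the count falls.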